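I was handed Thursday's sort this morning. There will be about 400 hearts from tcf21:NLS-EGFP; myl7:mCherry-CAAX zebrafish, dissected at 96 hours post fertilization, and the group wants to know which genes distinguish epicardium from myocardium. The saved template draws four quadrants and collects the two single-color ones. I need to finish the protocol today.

I should find out what occupies the double-positive quadrant before sending it to waste. Part of the ventricular epicardium can be dimly red in these fish, so this template would probably overweight the outflow tract. General epicardial markers would not warn me, because both regions express them. The bias has not been quantified, so tomorrow I will image whole hearts of that age, slice by slice with sensitive red detection, and tally green-only and two-color cells by region. If the dim cells are epicardial, my gate will keep them as live singlets.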